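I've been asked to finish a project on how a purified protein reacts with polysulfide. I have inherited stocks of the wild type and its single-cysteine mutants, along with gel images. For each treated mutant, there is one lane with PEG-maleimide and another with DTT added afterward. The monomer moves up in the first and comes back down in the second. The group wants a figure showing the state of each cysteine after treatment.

These bands come from two reactions in succession, first with polysulfide and then with the label, so I am seeing whatever the second left behind. A persulfide would pick up PEG and lose it on reduction. But subunits linked through extra sulfur can come apart during labeling and end up looking identical. A mutant could have been pure covalent dimer, and these images would never tell me.

What I need most, then, is treated protein that never meets maleimide. I'll repeat each reaction, hold back a third, and run it beside the two existing conditions, keeping the gel non-reducing and skipping the boil. Dimer signal over combined dimer and monomer signal in that lane will be my crosslinking estimate.

If a mutant starts as monomer, I'll propose a persulfide or longer chain. If it starts as dimer and labeling separates it, I'll draw a bridge and mark it as inferred. Each construct needs its own comparison, since one might crosslink fully and another only partly.

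Until then, my caption can say only "DTT-reversible adduct, consistent with persulfide or a labile sulfur bridge."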